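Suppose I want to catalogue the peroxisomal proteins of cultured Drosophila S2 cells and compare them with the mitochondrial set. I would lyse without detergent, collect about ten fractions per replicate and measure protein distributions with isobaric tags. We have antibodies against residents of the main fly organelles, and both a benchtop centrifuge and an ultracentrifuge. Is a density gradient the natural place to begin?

I'd begin with a pilot of differential centrifugation in fine steps. Gradients don't win for every pair. In gently lysed human osteosarcoma cells, 8–18% iodixanol resolves more overall and does distinguish peroxisomes from mitochondria, yet serial pelleting separates those two better.

Use a ball-bearing homogeniser and isotonic sucrose. Discard unbroken cells at 200 × g, then gather nine pellets at rising force, ending at 120,000 × g, plus the supernatant. Probe all ten for both organelles, endoplasmic reticulum, lysosomes and endosomes.

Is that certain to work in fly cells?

No. The advantage is established in just one human line, and in another, endosomal proteins pellet with peroxisomes. Results also differ among labs, for unknown reasons: mouse liver gives good separation with pelleting followed by denser iodixanol. Your own markers have to settle it.

Once you have proteomic profiles, normalise each to a total of one and examine later principal components too. Make the catalogue if both organelles repeatedly separate from one another and from the other three. If they overlap, try pelleting followed by 20–27.5% iodixanol steps, or list a combined class.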